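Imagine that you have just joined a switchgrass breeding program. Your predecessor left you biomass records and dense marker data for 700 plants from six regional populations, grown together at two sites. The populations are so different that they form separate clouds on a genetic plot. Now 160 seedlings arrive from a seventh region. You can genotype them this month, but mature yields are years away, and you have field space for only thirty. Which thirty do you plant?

Your training in association mapping tells you to correct for structure with fixed effects. For testing associations, you still should. For this prediction, begin with an intercept alone.

Why would it matter, when all the seedlings share one population? Think of an allele that is common in productive populations, rare in poor ones, and segregating in your seedlings. A population factor absorbs that contrast, so you lose evidence about the allele. That is a plausible reason why it usually shaves something like 0.05 off the predictive correlation. Now think of a principal component along which your training plants barely vary. Its slope is poorly estimated, nothing shrinks it, and you apply it to seedlings that may vary widely along that axis. Usually you get away with fixed components, but occasionally you lose several tenths.

So, first, adjust biomass for site and block, keeping the genetic differences among populations. Second, calculate the genomic relationship matrix G for old and new plants together. Third, fit genomic BLUP, y = μ + u + e, with Var(u) = Gσ², and take the thirty highest predictions of u.

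Fourth, test my advice, because laboratories do not all find the same thing. Hide one entire population, predict it under each candidate model, and correlate predictions with biomass within that population. Do this for all six. Look at the average and the worst loss, and abandon the simple model only for consistent gains. A tie in random cross-validation cannot reassure you, because there the model never faces an unfamiliar population.

Fifth, subtract the leading components' contribution from G. If few relationships with training plants survive, trust your list less.

Finally, if marker effects may vary among populations, you can multiply the marker cross-product XX′, element by element, by a Matérn correlation of distances in leading-component space. Estimate scale and shape by restricted maximum likelihood from several starting values. As a tentative rule, accept it only when fit improves strongly, say by BIC, and your fourth step agrees. With marginally better fit, it can predict much worse.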